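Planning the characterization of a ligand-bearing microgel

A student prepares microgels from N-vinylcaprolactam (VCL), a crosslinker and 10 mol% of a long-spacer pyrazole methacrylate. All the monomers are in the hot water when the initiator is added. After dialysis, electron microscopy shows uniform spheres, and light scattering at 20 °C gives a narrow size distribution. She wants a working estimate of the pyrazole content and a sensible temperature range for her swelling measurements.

She can take about 10 mol% as her working estimate and plan for an ordinary thermoresponsive microgel.

The feed becomes a poor guide when a fast-reacting comonomer carries hydrophobic groups close to the backbone. Short-spacer pyrazole methacrylamides can keep VCL out of batch particles, leaving uniform spheres that hardly respond to heat at feeds near 15 mol%. Her monomer, however, is a long-spacer pyrazole methacrylate. This type is incorporated in line with the feed between 5 and 15 mol%, and her loading lies within that range. She has no reason to delay its addition or remake the batch.

Characterization therefore proceeds as usual. She records the routine proton NMR spectrum for the composition she will report, and compares hydrodynamic sizes at 20 and 50 °C, expecting the warm particles to be smaller. She then runs a ramp across that interval to locate the collapse. Plain poly(VCL) collapses near 32 °C, although a comonomer can shift the transition. A final cooling run shows whether the particles swell back to their starting size.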